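A chemist would expect one mild acid treatment to release lipid A, a membrane component, from every strain of a bacterial species. Yet a strain can resist, possibly because its attached sugars differ, and yield misleadingly little.

Similarly, newborn mouse pituitary cells look unremarkable at forming miniature organs in adult medium, but excel in a leaner one, perhaps because they make several supplements themselves. Each uniform protocol underrates the candidate it suits least.

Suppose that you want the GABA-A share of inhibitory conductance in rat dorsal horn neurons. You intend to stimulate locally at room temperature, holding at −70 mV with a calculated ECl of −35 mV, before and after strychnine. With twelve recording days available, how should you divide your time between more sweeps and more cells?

Replication cannot remove the bias of a single setting that favours one contender.

| Shared setting | Possibly underrated |
|---|---|
| Acid treatment | Resistant strain |
| Adult medium | Newborn cells |
| −70 mV | Receptor reversing nearest that voltage |

You might obtain a precise underestimate. Cochlear nucleus GABA-A currents can reverse 10–15 mV below glycine currents, and roughly 30 mV below calculated ECl. The finding is unexplained and inconsistent between laboratories, so test it in spinal cord.

Budget first for current-voltage curves in every cell. Thirteen voltages from −105 to +15 mV, repeated four times at ten-second intervals, take about nine minutes. Allow that for control, strychnine and added gabazine, plus wash-in. Compare the components' slope conductances, and spend the remaining time on more cells.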